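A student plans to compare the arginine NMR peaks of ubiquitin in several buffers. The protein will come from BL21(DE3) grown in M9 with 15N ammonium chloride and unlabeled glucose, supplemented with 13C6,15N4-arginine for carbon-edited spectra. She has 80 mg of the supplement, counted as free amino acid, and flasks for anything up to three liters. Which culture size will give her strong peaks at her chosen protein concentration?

Begin with the signal. Let P be the protein concentration in the tube, and f the fraction of its arginine that carries 13C from the supplement. Apart from a small natural-abundance background, the carbon-edited intensity is

S = k × P × f,

where k depends on the experiment. At her chosen P, a larger harvest cannot compensate for a small f.

Next, f depends on the dose, c = m/V, for label mass m and culture volume V. The obvious assumption is that f is proportional to c. For ubiquitin in BL21(DE3) in M9, that is wrong. The fraction stays small up to about 40 mg/L and then rises steeply, with most arginine labeled at 80–120 mg/L. The cause is unsettled, but the calculation needs only the shape.

Three liters would give about 27 mg/L, in the low region. She should instead choose c within 80–120 mg/L and let V = m/c. This smaller culture is the first remedy to try, at the price of less protein.

Since the outcome varies among labs, she should measure f before fixing c.

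1. She grows duplicate 10 mL cultures in her intended medium for doses of 0, 40, 80 and 120 mg/L, using 4.8 mg altogether.
2. She adds the arginine at an OD600 of about 0.6, induces with 1 mM IPTG 30 minutes later, and expresses for three hours. This is a workable schedule that need not be the optimum.
3. She digests the protein and records mass spectra of peptides with one arginine, taking the zero-dose sample as the reference.
4. She looks for a shift of 6 Da. The supplement is 10 Da heavier than ordinary arginine, but the cells' own arginine already contains four 15N atoms.
5. She calculates f = heavy/(heavy + light) and selects the lowest adequate dose.

About 75 mg remains, giving 625 mL at 120 mg/L or about 940 mL at 80 mg/L. She should grow whichever volume matches her selected dose.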